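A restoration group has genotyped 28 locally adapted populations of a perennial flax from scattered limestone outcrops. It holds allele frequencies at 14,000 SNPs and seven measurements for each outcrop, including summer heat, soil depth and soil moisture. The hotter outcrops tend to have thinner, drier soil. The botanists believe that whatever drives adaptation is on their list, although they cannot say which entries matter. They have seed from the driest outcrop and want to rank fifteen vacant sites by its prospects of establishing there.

Begin with how the frequencies arise. At each SNP, the centered frequencies across n populations are approximately y = Xb + Uv + e. Here X holds standardized environments, b their effects, Uv shared ancestry, and e noise of variance σ². This is a latent factor mixed model (LFMM).

Stack the effects for L SNPs as rows of B. An environmental difference d then implies a frequency mismatch Bd, whose mean square, dᵀBᵀBd/L, is the geometric genomic offset.

Now consider estimating B. Set ancestry aside, and let R be the environmental correlation matrix. A joint fit has error covariance near σ²R⁻¹/n, which adds about σ²dᵀR⁻¹d/n to the expected offset. Correlation gives R small eigenvalues, which inversion makes large. With small n, some sites can therefore receive large spurious penalties, and the ranking may be worse than one from plain environmental distance.

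Fitting each variable alone estimates Rb instead. This counts shared effects repeatedly, but nothing is inverted. With few populations, patchy habitat and the drivers among the variables, that bias can cost less than the noise it avoids. The procedure follows.

1. Standardize the seven variables, and scale the vacant sites identically.
2. Keep all SNPs passing quality and frequency filters, and choose K latent factors from a genetic principal component analysis.
3. Fit each variable k separately in R's LEA package with `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, where Y holds the frequencies.
4. Bind the seven vectors as columns of B.
5. Compute dᵀBᵀBd/L for each site, retaining the off-diagonal terms, and rank the lowest first.

This argument does not guarantee an improvement, and the advantage is unvalidated on real data. Compare the order with squared Euclidean distance and a joint fit of leading environmental principal components, then repeat with each population omitted. Treat disagreement as uncertainty, and never read offsets as probabilities.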